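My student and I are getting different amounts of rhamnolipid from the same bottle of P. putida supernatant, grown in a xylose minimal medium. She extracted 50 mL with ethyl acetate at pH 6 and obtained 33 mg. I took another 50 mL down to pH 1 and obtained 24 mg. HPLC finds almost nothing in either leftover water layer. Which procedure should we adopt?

Try pH 3.0 instead, because both procedures probably lose product. On either side of that value, more material tends to gather between the liquids, apparently trapping rhamnolipid even though the water ends up nearly empty.

Adjust a fresh aliquot with HCl, undoing any excess with NaOH before extracting. Then run HPLC on the untreated supernatant and the solvent layer. Convert concentrations to masses using measured volumes, and judge success by solvent mass over initial mass. The precise optimum is uncertain, so test neighboring pH values if a middle layer remains.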